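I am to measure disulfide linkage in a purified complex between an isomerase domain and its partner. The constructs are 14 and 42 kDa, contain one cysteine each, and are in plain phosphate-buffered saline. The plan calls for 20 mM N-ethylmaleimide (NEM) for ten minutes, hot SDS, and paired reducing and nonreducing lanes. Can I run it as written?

I'm counting a reversible bond, so could the sample change before I read it? Prepared mixtures can, as when peptide–mRNA particles grow gentler to cells in storage, probably by losing free peptide.

With wild-type protein disulfide isomerase, a second active-site cysteine apparently avoids NEM and undoes the link upon unfolding, lowering the estimate. But that takes a spare thiol beside the bond. My linked complex has just two cysteines, and both are in the disulfide. None is left to attack it.

I'll run the plan unchanged, load equal amounts, and calculate linkage as one minus the ratio of nonreduced to reduced monomer intensity.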